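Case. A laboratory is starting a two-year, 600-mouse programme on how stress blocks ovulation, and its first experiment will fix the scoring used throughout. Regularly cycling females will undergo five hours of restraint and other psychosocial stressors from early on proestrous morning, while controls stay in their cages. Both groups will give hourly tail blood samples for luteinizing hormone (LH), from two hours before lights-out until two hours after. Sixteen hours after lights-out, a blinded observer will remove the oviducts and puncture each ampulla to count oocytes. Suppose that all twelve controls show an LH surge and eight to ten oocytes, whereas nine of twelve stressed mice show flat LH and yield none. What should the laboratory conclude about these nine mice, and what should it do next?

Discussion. Flat LH and no oocytes look like independent confirmations of blocked ovulation, so let's see whether anything else could produce both. Tail bleeding is itself stressful, but the controls were bled too, and all ovulated. Their results also vouch for the assay and the observer. Mistaken staging is unlikely to have hit nine stressed mice and no controls.

What the controls cannot vouch for is timing in stressed animals. The blood samples cover four hours, and puncturing the ampulla finds only eggs that are there at that moment. Both measurements could miss an event that has moved.

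Suppose the surge came late. From general mouse physiology, ovulation follows it by about twelve hours. A surge starting three hours after lights-out would probably still yield eggs, so a slight delay fits poorly. One much later that night, or on the following evening, fits perfectly.

Could it have come early? Stress releases adrenal progesterone as well as corticosterone, and progesterone can advance the surge in an oestrogen-primed animal. A surge during morning restraint could be over before the first sample. Ovulation would then occur around lights-out or soon after, leaving the eggs some twelve to sixteen hours to shed their cumulus and begin moving down the oviduct. Puncture works well for a cumulus mass in a swollen ampulla, but could miss these eggs. Nine complete zeros make me think this less likely than true suppression, yet it would mean scoring mice that ovulated as blocked for two years.

I am confident only that these nine had no surge in the sampled window and no recoverable ampullary oocytes at the usual time. Before fixing the scoring, the laboratory should repeat a small stressed and control cohort, collecting half at the original time and half a day later, and section the ovaries, starting with any saved from these nine. Fresh corpora lutea on the first morning would reveal missed ovulation, and their appearance only on the second would indicate delay. The score of blocked should be reserved for follicles that remain unruptured.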